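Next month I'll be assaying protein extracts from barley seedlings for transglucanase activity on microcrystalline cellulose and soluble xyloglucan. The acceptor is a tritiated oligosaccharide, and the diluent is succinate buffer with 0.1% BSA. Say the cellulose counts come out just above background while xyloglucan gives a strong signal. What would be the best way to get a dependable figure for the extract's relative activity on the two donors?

Most people would first add more extract or incubate for longer. That may give more counts, but it won't tell you whether the ratio depends on the buffer, and it can push the xyloglucan reaction out of its linear range.

Vary the BSA first. In an assay with an insoluble donor, 0.1% BSA can support much less activity than percent levels do, even though the soluble reaction barely responds. A small ratio can then be mistaken for a property of the enzyme. This has not been established for barley extracts or microcrystalline cellulose, which is why you should compare the two levels directly.

1. Set aside one pool of extract and one lot of cellulose. Keep the mass and pretreatment of the solid unchanged, since cellulose form can have a large effect of its own.

2. Prepare cellulose and xyloglucan reactions at final BSA concentrations of 0.1% and 3% (w/v). In a 20 µl reaction, 4 µl of a 15% stock supplies 3%. Match the extract volume, buffer and acceptor dose.

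3. Run each of the four conditions in triplicate, alongside blanks made with heat-inactivated extract at the same BSA level.

4. Incubate them all for the same time, remove free acceptor, count the product and subtract the blanks.

5. Look at each donor separately. If cellulose alone improves, try a series such as 0.5%, 1%, 2%, 3% and 4%, and start with the lowest concentration that gives close to the highest activity. If both improve, run that series on both and see whether their ratio changes. If cellulose does not improve, keep 0.1% and turn to its accessibility, for example by trying an alkali pretreatment.

Should extract be too limited for the comparison, use 3% for both donors as a precaution. For your final figure, divide net cellulose activity by net xyloglucan activity at one shared BSA level, and state that level and the cellulose form beside it.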